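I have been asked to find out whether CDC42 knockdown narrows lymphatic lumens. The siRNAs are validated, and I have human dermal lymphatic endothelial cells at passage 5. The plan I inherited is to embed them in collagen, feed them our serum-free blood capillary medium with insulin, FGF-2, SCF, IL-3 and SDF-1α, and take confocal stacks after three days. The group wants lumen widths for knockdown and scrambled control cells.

Before I can measure narrowing, my scrambled control has to make lumens. On those five factors alone, it will probably make cords that appear to disintegrate. Both groups could then look equally bad, and I might wrongly call the gene irrelevant.

So I will supplement the very first feed, straight after the collagen sets. I need forskolin (10 µM) and IBMX (100 µM) to raise cyclic AMP, SB239063 (10 µM) to block p38, and tubacin (10 µM) to block HDAC6. That should give open, branching tubes in two to three days, with no need for VEGF-C or phorbol ester. I will renew factors and drugs at 48 hours, fix at 72, stain for CD31 and measure cross-sections at positions chosen beforehand.

Support for this recipe is largely visual and comes from one group, so I will first test scrambled cells with and without the drugs. If knockdown then changes nothing, I must remember that the drugs could be hiding a defect, and limit my conclusion to these conditions.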